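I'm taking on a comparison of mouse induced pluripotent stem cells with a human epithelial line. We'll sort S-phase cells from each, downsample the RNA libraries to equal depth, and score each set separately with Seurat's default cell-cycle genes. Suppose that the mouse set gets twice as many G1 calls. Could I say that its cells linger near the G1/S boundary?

Unequal read depth is the first thing a referee would raise, and downsampling answers it.

However, I'd be applying one yardstick to two systems that it may suit unequally. When unrecognized cases all go into one bin, a difference in fit can pass for a difference in biology.

The yardstick is a gene set from human tumors, and the bin is G1, meaning only that neither score is positive. Most S-phase mouse embryonic stem cells can land there, far more than the quarter expected by chance, while their rare S and G2/M calls mark early and late S. Species or cell-type mismatch is the probable reason. The evidence is thin, but I suspect that reprogrammed mouse cells would behave similarly and give me a spurious delay.

I couldn't claim lingering from these labels. I'll sequence DNA and RNA from the same cells, with G1 controls for each line, and compare the percentage of genome replicated. A real early-S delay should crowd the mouse cells toward low values, whereas mislabelling should put G1 calls well into S. As progression markers seldom carry between systems, I'll derive a separate set for each line by fitting expression against replication across the 10–90% range.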